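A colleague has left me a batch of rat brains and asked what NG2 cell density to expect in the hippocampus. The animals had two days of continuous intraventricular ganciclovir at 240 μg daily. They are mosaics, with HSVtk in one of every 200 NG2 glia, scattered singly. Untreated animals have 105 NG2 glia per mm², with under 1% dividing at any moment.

When all NG2 glia carry HSVtk, this schedule can remove over 99%, probably because cells dividing to replace the dead are killed too. Here only one in 200 carries it. The neighbors that fill any gap are insensitive, so the killing cannot spread.

The ordinary expectation of little loss therefore stands. Even losing every carrier would leave 105 × 0.995, so I will predict about 105 per mm². Experience with this system differs between labs, and I will confirm by comparing NG2/Olig2 counts with controls.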